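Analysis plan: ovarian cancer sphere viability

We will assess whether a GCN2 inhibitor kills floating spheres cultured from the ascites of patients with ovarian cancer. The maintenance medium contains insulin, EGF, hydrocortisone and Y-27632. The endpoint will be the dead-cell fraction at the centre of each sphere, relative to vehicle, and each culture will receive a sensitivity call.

Dead-cell fractions arise from drug and medium together: in patient colon cancer spheres, Y-27632 abolishes core killing by the GCN2 inhibitor TAP20. Labs' results differ and our model is different, so we will grow spheres with and without Y-27632, comparing each drug arm with its own vehicle. Double negatives will be reported as no killing at that dose and time, after checking TP53, blockade of starvation-induced ATF4 and responsive control spheroids. Negatives lacking healthy, growing unsupplemented controls will be undetermined. Cultures killed only without Y-27632 will have both results reported and will not be called resistant.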